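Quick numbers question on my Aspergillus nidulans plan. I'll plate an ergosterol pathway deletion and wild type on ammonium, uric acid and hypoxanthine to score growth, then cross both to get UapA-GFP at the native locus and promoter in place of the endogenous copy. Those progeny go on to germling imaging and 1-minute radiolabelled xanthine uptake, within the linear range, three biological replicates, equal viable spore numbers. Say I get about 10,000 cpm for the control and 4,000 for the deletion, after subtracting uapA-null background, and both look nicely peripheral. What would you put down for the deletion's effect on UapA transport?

I start with 4,000 divided by 10,000, which is 0.40. The uapA-null subtraction accounts for other uptake routes and nonspecific binding, and the measurement is in the linear range, so I can treat that as a ratio of initial UapA-dependent rates.

I do wonder whether GFP could impair UapA or burden a sterol-deficient cell. Both strains carry the same fusion at the native locus, though, so a general cost of the tag largely cancels. To explain this result, it would have to cut uptake 2.5-fold specifically in the deletion. That seems unlikely for a single-copy fusion that transports well in the control and reaches the periphery in both strains. The growth plates use the untagged strains, so the tag cannot affect those scores. Poorer growth on uric acid relative to ammonium would offer independent support, although a partial transport defect can leave growth looking normal.

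I also consider whether equal viable spore numbers mean equal amounts of transporter. A sterol mutant could germinate more slowly or carry less UapA at its surface. Similar peripheral images argue against a gross trafficking failure, but they don't establish equal abundance. It would take about 60% less surface protein to explain the entire drop, which should be noticeable in germling size or rim brightness at matched exposure. Smaller differences could contribute, so I would keep the claim at the level of uptake per cell.

I'd put down that the deletion reduces UapA-mediated xanthine uptake to about 40% of control, a decrease of roughly 60% per viable spore, with no obvious loss of plasma membrane localization. That is consistent with UapA working less well in the altered membrane, although assigning the loss to turnover or affinity would require surface quantification and kinetics.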